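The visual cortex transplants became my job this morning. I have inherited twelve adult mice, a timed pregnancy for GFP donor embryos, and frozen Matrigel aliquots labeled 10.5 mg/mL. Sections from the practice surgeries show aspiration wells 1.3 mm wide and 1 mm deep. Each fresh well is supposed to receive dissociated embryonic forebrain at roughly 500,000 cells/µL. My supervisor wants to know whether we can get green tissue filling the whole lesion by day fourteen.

What does the gel actually have to do here? It will have a floor and walls around it and be crowded with cells, so perhaps it needs little strength of its own. That mechanism is a guess, but the practical advice is to use 20% Matrigel, or 1:4 with medium. Our aliquots would give 2.1 mg/mL, which should set in the well despite being short of the customary 3-4 mg/mL.

I must resist rounding upward for insurance. Mixtures of 1:2 and 1:3 are prone to erratic graft sizes and clefts along the host edge, exactly what would spoil a complete fill. Thinning to 1:5 tends to cost graft area, although it might favor vessels.

This rests on little evidence and has not worked out alike in every lab. I will therefore treat these twelve mice as a first check, with four each at 1:3, 1:4 and 1:5, and with 1:4 as my default.

At the bench, I will log the stock concentration and suspend the cells in chilled carrier. All groups get the same methylprednisolone and 20 ng/mL VEGF, since those belong to the formulation and I cannot say what omitting them would do. After aspirating, I will wash for the 5-20 minutes it usually takes for bleeding to cease. The well holds π × 0.65² × 1 = 1.33 µL, and absorption will probably call for another half microliter. Then I will budget 10-30 minutes for setting before the coverslip goes on, without declaring failure at minute ten.

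On day fourteen I will measure green area, how much it differs among mice, whether cells are evenly spread, and whether the edges meet. I will count vessels separately, using the other hemisphere as the reference. If I see clefts around grafts that gelled properly, my next batch gets less Matrigel.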